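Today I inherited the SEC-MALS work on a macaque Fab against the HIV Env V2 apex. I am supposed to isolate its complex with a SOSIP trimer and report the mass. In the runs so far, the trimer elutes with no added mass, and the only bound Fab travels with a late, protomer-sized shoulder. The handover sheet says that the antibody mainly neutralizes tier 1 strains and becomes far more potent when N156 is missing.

I should not read that shoulder as proof of trimer destruction. The N156 effect suggests that this Fab needs occluded-open Env, whose protomers spread but stay assembled, so adding more Fab to closed trimers probably won't help. I'll request N156Q, retaining N160 and the remaining stabilization. Since N156 mutants can lose PGT145 binding and form non-native particles, I'll test binding before choosing that column and verify trimers by EM before adding Fab. The precedent is slim and comes from EM, so I'll run mutant and parent side by side with Fab.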